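Nine days after plating, mouse cerebellar neurons are still changing electrically. I read that suppressing the protein DPP6 can seem to do little at that age, though at two weeks it clearly alters how much current the resting membrane passes. Maturation probably explains this, although longer suppression may contribute.

I also read about ACF, an enzyme that shifts DNA-wrapped protein cores along a fragment. When it is scarce, a core with one faulty face can sit centered for hours, just like a normal one, before heading for the far end. Slow equilibration is the likely reason. In both cases, a real abnormality looks normal to someone who measures too soon.

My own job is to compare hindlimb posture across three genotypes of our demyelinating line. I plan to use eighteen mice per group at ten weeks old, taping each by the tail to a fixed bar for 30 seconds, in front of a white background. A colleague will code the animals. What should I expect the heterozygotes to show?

I'm allowing every grade of defect the same short time, and an allowance ample for the worst can expire before a lesser one shows. So I expect homozygotes to clasp and heterozygotes to look like wild types. Their open legs would be my centered core, and I might dismiss a real neuropathy as someone might dismiss a working knockdown.

The neurons tempt me to wait for older mice, but the match is only one of logic. The wait known to help here lies within a single suspension. Mildly affected mice can stay spread for a minute or two and then narrow gradually, whereas most wild types hold out for six. Fatigue is an untested explanation.

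I'll seek approval to film six continuous minutes, stopping for distress, and measure the hindlimb angle at 1–2 and 4–5 minutes. Those windows come from one model, so I'll plot each minute as well. If our heterozygotes are mildly affected, the late angle is where I expect them to fall below their littermates.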